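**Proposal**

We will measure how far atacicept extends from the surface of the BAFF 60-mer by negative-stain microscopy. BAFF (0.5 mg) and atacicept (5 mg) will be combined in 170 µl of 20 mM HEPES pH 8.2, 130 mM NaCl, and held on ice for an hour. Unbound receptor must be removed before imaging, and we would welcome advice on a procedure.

**Review**

The undecided step will split the sample and carry just one portion forward. That is risky whenever the objects of interest move somewhere that nobody inspects. In cell migration assays, for instance, counting cells on the underside of a membrane misses those that crossed and then dropped into the well.

Here the bottom of the tube is that well. If the applicants default to spinning cold and loading the liquid, they will recover little except free atacicept. They might then blame permanent crosslinking and abandon a usable receptor.

This mixture has an unexplained property: almost all the complex precipitates on ice, and room temperature returns it to solution as intact, coated particles. I recommend verifying that on an aliquot and then exploiting it. Spin briefly at 4°C and retain the pellet, checking the supernatant for BAFF before disposal. Dissolve the pellet in the same buffer at room temperature, and run Superdex 200 with the column, buffer and collector unchilled. Stain the early peak at about 20 µg/ml. Coated particles should measure about 340 Å across, against 220 Å for bare BAFF.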